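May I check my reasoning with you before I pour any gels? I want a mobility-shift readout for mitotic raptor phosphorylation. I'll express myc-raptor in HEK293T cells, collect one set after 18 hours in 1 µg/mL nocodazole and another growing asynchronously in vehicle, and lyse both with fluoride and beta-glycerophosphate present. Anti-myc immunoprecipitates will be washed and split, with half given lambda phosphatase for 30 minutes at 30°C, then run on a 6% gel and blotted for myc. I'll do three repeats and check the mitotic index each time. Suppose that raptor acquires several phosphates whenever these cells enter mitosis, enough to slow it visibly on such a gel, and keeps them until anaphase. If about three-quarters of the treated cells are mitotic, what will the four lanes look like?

A mobility shift with phosphatase reversal works most easily on modest-sized, soluble proteins. It relies on the phosphates altering migration, on a substantial fraction of molecules carrying them, and on their being accessible to the enzyme. Raptor is large, at about 150 kDa, but a visible shift on a 6% gel is given. Nocodazole holds cells before anaphase, so the modified form should accumulate, and mitotic phosphorylation usually occurs in exposed, flexible regions that lambda phosphatase can reach.

One concern is that 18 hours of arrest could activate stress kinases and add phosphates absent from normal mitosis. To change the predicted pattern, these would have to create a separate major species or shift much of the interphase pool. Mitotic entry already suffices for the shift, so extra phosphates would more likely just broaden the upper band, and they too would be removed by phosphatase. This would matter for assigning individual sites or kinases, but hardly for these four lanes.

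Another concern is carryover of fluoride and beta-glycerophosphate into the phosphatase reaction. Several bead washes, finishing in inhibitor-free buffer, dilute them by orders of magnitude, so digestion with the usual manganese supplement should proceed well.

The asynchronous sample without phosphatase should therefore show mainly a fast band, with at most a faint upper band from the few percent of cells in mitosis. With phosphatase, it should show a single fast band, perhaps slightly sharper or lower as basal phosphates are removed. The nocodazole sample without phosphatase should show a dominant slower band or short smear holding roughly three-quarters of the signal, assuming similar expression in mitotic and interphase cells, with the remainder at the fast position. With phosphatase, that signal should collapse into one fast band aligned with the phosphatase-treated asynchronous sample.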